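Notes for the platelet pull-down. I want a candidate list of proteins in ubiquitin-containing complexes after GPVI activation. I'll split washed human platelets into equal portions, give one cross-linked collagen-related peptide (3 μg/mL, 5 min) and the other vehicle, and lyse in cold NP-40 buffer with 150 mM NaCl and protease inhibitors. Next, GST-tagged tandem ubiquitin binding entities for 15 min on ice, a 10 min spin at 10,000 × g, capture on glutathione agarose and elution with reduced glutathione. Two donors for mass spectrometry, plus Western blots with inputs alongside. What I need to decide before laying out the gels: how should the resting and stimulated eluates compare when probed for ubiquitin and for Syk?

Cross-linked collagen-related peptide clusters GPVI, leading to phosphorylation of the FcR gamma chain and activation of Syk. Activated Syk is ubiquitinated by Cbl-family ligases within minutes, so this dose and timing should increase the material available for capture. Resting platelets already contain ubiquitin conjugates, so their eluate will not be blank.

Nonspecific binding to GST or agarose could contribute actin, myosin and other abundant proteins, and endogenous glutathione transferases will bind the resin. To obscure the comparison, however, that background would have to rival high-affinity capture in the ubiquitin and Syk signals themselves. This is unlikely in NP-40 and 150 mM salt, especially as glutathione elution leaves much bead-adsorbed protein behind. Sticking also would not enrich a Syk ladder relative to input. A GST-only control is mainly useful for trimming the mass spectrometry list.

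Deubiquitination after lysis is another possibility, since ordinary protease inhibitors block it poorly. However, the lysate is cold, the incubation is short, and the tandem binding entities shield chains from before the spin. With prompt addition, some trimming is more plausible than loss of the difference.

Both eluates should therefore show a high-molecular-weight ubiquitin smear, stronger after stimulation. Syk should give the clearer contrast, being faint or absent at rest and enriched after stimulation as a ladder or smear above its native 72 kDa, possibly with some unmodified Syk carried in complexes. Run equal platelet equivalents side by side for each donor and keep the membrane above 72 kDa intact. The inputs should show similar total Syk.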